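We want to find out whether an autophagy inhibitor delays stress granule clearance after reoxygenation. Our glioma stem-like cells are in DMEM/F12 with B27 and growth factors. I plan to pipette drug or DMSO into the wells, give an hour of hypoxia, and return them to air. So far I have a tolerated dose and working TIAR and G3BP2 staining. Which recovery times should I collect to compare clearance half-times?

Fix at 0, 15, 30, 60 and 120 minutes, adding 5 and 10 minutes to resolve the vehicle curve, since granules normally disappear within half an hour. However, a half-time requires granules at time zero, and the roughly 0.5 mM sodium pyruvate in DMEM/F12 can stop them forming. Some drugs yield persistent granules despite pyruvate, so with empty vehicle controls you could not tell slower clearance from increased formation.

Deliver the drug and DMSO in serum-free, pyruvate-free, high-glucose DMEM with glutamine, after a rinse, one hour ahead of hypoxia. Treat normoxic plates alike. Halve the volume at loading, gas for ten minutes to below 1% oxygen, and complete the hour. Fix the first sample the moment you unseal it. Plot the percentage of cells with double-stained cytoplasmic foci, using at least 100 cells per condition and time, in triplicate.

Because the pyruvate effect rests on little evidence, confirm it before the time course. Expose cells to hypoxia or air in growth medium and in the assay medium with and without 1 mM pyruvate.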